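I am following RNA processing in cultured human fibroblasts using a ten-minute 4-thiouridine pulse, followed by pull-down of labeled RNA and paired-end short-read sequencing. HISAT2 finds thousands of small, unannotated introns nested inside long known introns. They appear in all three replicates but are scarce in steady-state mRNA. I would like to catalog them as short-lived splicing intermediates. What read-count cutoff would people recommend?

No cutoff will settle this. Newly made RNA is full of intronic repeats, and HISAT2, like STAR, can explain a slightly mismatched repeat read by jumping to a nearby copy. The resulting false intron may have good motifs, long anchors and support in every replicate. It also disappears from mature mRNA, just as your intermediates would.

Test the sequence around each junction instead, by putting EASTR between alignment and your catalog. It asks whether 100-base windows centered on the donor and acceptor align to each other. If they do not, the junction stays. If they do, it uses Bowtie2 to count genomic copies of the matching segments and to see whether the supposedly spliced sequence occurs contiguously. Drop the alignments it flags, but do not simply mask repeats, since some real splice sites lie within them.

Report the flagged fraction for labeled and steady-state RNA separately, then compare what remains. The screen is supported mainly by agreement with annotation, so confirm that flagged sites score poorly in SpliceAI, and treat survivors as candidates.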